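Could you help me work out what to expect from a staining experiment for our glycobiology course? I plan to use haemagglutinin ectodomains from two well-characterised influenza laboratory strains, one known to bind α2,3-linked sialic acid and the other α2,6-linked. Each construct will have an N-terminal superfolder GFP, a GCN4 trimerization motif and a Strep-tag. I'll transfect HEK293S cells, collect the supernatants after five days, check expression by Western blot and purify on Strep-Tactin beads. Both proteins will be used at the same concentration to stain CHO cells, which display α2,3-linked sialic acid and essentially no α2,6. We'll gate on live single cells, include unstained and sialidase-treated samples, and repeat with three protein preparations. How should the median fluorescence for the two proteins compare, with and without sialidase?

Haemagglutinin binds sialic acid through a shallow pocket at the tip of each subunit, and the shape of that pocket determines its linkage preference. Each contact is weak, with a dissociation constant roughly in the millimolar range, so staining depends on several sites engaging the cell together. The GCN4 motif holds your ectodomains as trimers, and the GFP reports how much protein remains bound after washing.

It is natural to wonder whether three GFPs per trimer would disturb folding. However, the N-terminus of HA lies near the base of the stalk, roughly 10 nm from the binding pockets, and superfolder GFP folds readily as an independent domain. Badly misfolded HA also tends to be retained in the endoplasmic reticulum, whereas you are collecting secreted protein. Both probes carry the same fusion, and there is no good reason to expect it to change which linkage either prefers.

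On untreated CHO cells, the α2,3-binding protein should therefore give a clearly higher median fluorescence. The α2,6-binding protein should sit at or near the unstained level, because the cells offer it essentially no receptor. With equal concentrations and one GFP per subunit, that difference reflects binding.

After thorough sialidase treatment, the α2,3 signal should fall to near background, showing that it depended on sialic acid. The α2,6 signal should barely change, since it had little to lose, and the two proteins should now look much alike.

The size of the gap will depend on the strain, the concentration and whether you cluster the trimers with anti-Strep antibody, which strengthens binding, so I wouldn't promise students a particular fold difference. Across all three preparations, expect one clearly shifted histogram, from the α2,3 binder on untreated cells, with the other three lying close to the unstained control.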